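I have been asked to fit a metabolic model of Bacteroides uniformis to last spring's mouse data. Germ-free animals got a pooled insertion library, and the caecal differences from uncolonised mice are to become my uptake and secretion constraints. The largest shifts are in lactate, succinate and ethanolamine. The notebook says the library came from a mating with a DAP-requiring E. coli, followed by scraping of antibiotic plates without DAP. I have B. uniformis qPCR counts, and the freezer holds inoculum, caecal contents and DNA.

I should look for the E. coli donor in both the inoculum and the mice before setting any constraints. It carries the transposon and probably resists the antibiotic, so DAP starvation may have been the only barrier. Any survivors were scraped up and put into an empty gut, where E. coli can reach around a billion cells per gram. I don't know how often this happens, and our qPCR could never show it. My model could end up assigning E. coli's metabolism to Bacteroides.

I'll plate the inoculum aerobically with and without DAP. Growth only with DAP points to donor, while growth without it suggests an escapee or another contaminant.

Even with empty plates, I'll send the caecal DNA for shotgun profiling, together with germ-free extracts, blanks and a donor spike. Positives will need donor-specific markers and culture.

If I find only B. uniformis, I'll record the detection limit and start fitting. If I find donor, these data describe a mixed exposure, and I'll ask for measurements from a verified donor-free colonisation.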